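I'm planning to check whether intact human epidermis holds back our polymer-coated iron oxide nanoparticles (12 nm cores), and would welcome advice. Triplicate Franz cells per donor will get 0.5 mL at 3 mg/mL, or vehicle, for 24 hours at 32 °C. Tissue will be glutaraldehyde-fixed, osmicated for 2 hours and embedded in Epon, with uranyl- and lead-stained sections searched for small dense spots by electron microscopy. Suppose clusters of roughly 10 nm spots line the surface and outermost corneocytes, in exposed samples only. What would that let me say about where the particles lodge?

Contrast in the electron microscope comes from scattering by heavy atoms, so a dark spot is not necessarily iron oxide. Lead or uranyl precipitates, osmium deposits, ribosomes and melanin fragments can all look particulate. If the nanoparticles were absent, however, those features should appear about equally in identically processed vehicle samples from the same donor. To explain this result, an artefact would have to occur only after exposure, match the core size and follow the dosed surface. That is unlikely. The polymer coat might bind some stain, but this would still mark the applied material.

The opposite risk is that particles go unseen. Clusters on the surface are conspicuous, whereas a single 12 nm core among stained granules in viable epidermis is easily missed, and thin sections sample very little tissue. Processing can also wash away loose particles. These effects could hide minor penetration, but would hardly create the observed surface pattern.

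The result would therefore support saying that, after 24 hours under these conditions, the detectable particles lodge on the surface and in the outermost stratum corneum, consistent with intact epidermis holding them back. If deeper layers were searched and found clear, the appropriate wording is that no deeper penetration was detected, which does not establish zero passage.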